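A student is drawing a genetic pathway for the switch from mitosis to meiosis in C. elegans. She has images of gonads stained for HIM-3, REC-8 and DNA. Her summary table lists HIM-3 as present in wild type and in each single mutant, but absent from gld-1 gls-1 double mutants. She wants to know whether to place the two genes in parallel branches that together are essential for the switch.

1. What is the usual inference, and why does it fail?

Missing HIM-3 is read as blocked entry. However, gld-1 gls-1 cells enter meiosis without detectable HIM-3. Losing RNA regulators can remove a signal while sparing the event it reports.

2. What should she score instead?

She should find where nucleoplasmic REC-8 drops and crescent-shaped nuclei begin, then stain for nuclear-envelope phospho-SUN-1 beyond that boundary.

3. What follows if these readouts agree?

Entry occurs without both genes, so her pathway must allow that. The apparent block cannot justify her two branches.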